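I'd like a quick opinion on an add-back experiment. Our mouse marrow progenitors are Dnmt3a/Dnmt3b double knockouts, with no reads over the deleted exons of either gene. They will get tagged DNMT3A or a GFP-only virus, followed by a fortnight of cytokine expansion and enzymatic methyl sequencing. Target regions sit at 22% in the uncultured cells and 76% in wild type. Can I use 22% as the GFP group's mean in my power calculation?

You can. Controls climb during cytokine expansion when the cells retain functional DNMT3A, which appears to refill hypomethylated regions without help. Yours have none, so the GFP group should stay close to its starting level.

Run your standard calculation with 22% as the control mean, your own variance estimate, and the smallest useful gain within the 54 points available. No allowance for an upward shift is needed. Harvest the two groups together, score the same regions in each, and report the tagged construct's gain over the measured GFP value.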